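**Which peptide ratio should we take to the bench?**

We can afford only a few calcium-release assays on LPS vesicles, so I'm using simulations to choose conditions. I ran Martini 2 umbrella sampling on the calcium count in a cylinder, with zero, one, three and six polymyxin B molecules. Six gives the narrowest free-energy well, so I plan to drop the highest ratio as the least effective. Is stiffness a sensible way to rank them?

**Accepted answer**

Keep the high ratio for now. In Martini 2, an LPS patch that loses calcium can freeze, trapping its sugars, ions and water. The more polymyxin present, the less depletion this takes. Your narrowest well may belong to the system that freezes most readily, even if the peptide actually helps calcium leave. Good overlap and repeatable curves won't tell you which it is.

Do the following, giving steps 2 to 4 the most attention:

1. Put all loadings on the axis ξ = N/(πr²), with N the smoothly switched calcium count in a cylinder through the membrane. A radius near 1.2 nm accommodates a small aggregate. Track phosphates as well, because they tend to leave with calcium.
2. Average the lateral density over an identical duration in every window, say the last microsecond. Draw calcium, LPS core and headgroup water separately. Blur means motion, while distinct spots mean arrest. Water is the best indicator because even normal LPS is sluggish.
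3. From those frames, calculate RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate, where x is its position. Graph the average versus ξ for each loading.
4. Against a membrane with no bias or peptide, find where fluctuations fall and spots emerge. Repeat on early frames to learn when it sets in.
5. Rebuild the profiles with frozen stretches flagged, and fit F = k(ξ − ξ₀)² + c close to each minimum. Here ξ₀ is the preferred density, and smaller k means easier displacement.
6. Rank only where all four systems are mobile. If that leaves nothing, or k climbs in step with freezing, these runs cannot choose your ratio. Spread the assays across low and high loading.
7. Verify the direction with atomistic simulations, with and without peptide, applying the same checks.

The evidence here is narrow, and step 6 is a safeguard that hasn't been validated. Polymyxins also order real LPS, so the freezing isn't a proven artifact. Don't assume Martini 3 shares it.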